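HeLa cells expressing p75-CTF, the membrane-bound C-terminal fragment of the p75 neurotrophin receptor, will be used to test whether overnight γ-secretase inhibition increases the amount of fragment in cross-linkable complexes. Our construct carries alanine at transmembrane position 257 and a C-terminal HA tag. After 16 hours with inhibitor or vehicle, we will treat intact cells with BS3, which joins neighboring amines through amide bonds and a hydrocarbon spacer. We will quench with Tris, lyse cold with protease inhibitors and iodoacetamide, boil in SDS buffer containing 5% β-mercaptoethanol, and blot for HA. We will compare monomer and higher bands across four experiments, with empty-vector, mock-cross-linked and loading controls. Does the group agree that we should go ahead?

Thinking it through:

Blocking γ-secretase slows removal of p75-CTF, so treated cells will probably contain more fragment than vehicle cells. More fragment can yield more complexes without any change in its tendency to associate. That would undermine a claim about affinity, but the stated question concerns the amount in cross-linkable complexes, and an increase through accumulation is a valid answer. Measuring monomer alongside the higher bands will also show how much the total has changed.

Disulfide bonding could provide another route to higher bands, especially in the more concentrated sample. However, alanine at position 257 removes the transmembrane cysteine responsible for covalent p75 dimers, iodoacetamide blocks free thiols during lysis, and boiling with β-mercaptoethanol reduces remaining disulfides. The BS3 bridge contains only amide bonds and hydrocarbon, so it survives that treatment. Any SDS-resistant aggregates formed independently of BS3 would appear in the mock-cross-linked lanes.

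Access to amines matters because BS3 does not cross intact membranes and the fragment retains only a short extracellular stub. Lysines are not essential, though, since a free amino terminus also reacts, and one amine on each of two neighboring fragments is enough to trap a pair. Capture may be incomplete and will be limited to the surface, but the same construct and chemistry apply in both arms. Tris quenching before lysis prevents intracellular fragment from being joined afterward.

Finally, the inhibitor causes other γ-secretase substrates to accumulate. These carry no HA tag, so they would contribute to a specific band only when linked to the tagged fragment, and empty-vector lanes reveal antibody background. Such mixed products would still be complexes containing p75-CTF, which is what the experiment sets out to measure. Nothing in the question requires every higher band to be a homodimer.

None of these concerns is likely to distort the intended comparison, and the existing controls suit the claim. The experiment should go ahead as planned.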